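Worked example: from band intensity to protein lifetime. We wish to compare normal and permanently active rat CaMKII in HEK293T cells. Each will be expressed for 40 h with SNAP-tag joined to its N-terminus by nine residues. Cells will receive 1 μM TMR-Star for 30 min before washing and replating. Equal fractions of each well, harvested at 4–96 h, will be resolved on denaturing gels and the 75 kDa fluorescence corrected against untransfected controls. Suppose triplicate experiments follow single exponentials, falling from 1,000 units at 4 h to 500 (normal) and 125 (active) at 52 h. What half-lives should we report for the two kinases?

Pulse-chase is simplest in a fixed population of cells, where label disappears only through degradation. Your HEK293T cells divide, so loading equal protein would make growth look like decay. However, you are loading equal fractions of each well, and division leaves the total label per well unchanged. Cell loss could still mimic degradation, but to explain the difference, the active kinase would have to eliminate three quarters of the labelled cells relative to normal. That is unlikely and should be obvious at harvest.

Could SNAP-tag itself be driving destruction? It derives from a repair protein that is degraded after reacting, but the engineered tag is generally stable once labelled. Both fusions also carry the same tag and linker. Any shared decay route can be no faster than the slower fusion's total turnover, and it would compress the difference between them, so it cannot explain the gap.

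The interval from 4 to 52 h is 48 h. The normal kinase halves once in that time, from 1,000 to 500, and the active kinase halves three times, from 1,000 to 125. Report half-lives of 48 h for normal and 16 h for permanently active CaMKII, measured as SNAP fusions in HEK293T cells.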